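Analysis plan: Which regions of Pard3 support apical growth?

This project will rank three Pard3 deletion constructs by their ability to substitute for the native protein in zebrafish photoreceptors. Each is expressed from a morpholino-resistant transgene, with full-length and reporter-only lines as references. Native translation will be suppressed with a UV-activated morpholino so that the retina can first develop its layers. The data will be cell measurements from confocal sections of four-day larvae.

Rescue can be ranked only if reporter-only larvae have a defect to rescue. We will therefore activate the morpholino at about 30 hours post fertilization (hpf), obtained by subtracting 22 hours from the start of differentiation at 52 hpf. Activation within ten hours or so of differentiation would probably leave enough native protein to make every construct look functional, because the morpholino needs time to bind and the existing pool needs time to decay. That same pool should largely protect layering.

Preparation. The morpholino will be annealed at about 1:1 with its photocleavable complement. We will set the UV dose by matching the conventional phenotype after activation at 5 hpf, allowing up to about 20 minutes.

Timing. Because the required interval is only loosely known, reporter-only embryos will first be activated at 24, 30, 36 and 42 hpf. The latest time that combines a robust apical defect with preserved layers will be fixed for all lines. Pard3 staining in these embryos at 52 hpf must confirm depletion before ranking proceeds.

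Controls. Every line will include injected siblings held in darkness until fixation, to expose gradual leakage.

Measurements. We will verify differentiation and count photoreceptors before assessing shape, anticipating that half or more of the rods may be missing. No redundant paralog will be targeted at the same time, as this could remove nearly all the cells. Apical fraction will be the length from outer limiting membrane to inner segment tip over the length from outer plexiform layer to that tip, averaged per larva.

Ranking. Using group means from activated larvae, rescue will equal (construct − reporter only) / (full length − reporter only). Cell counts will accompany each score. If the denominator is near zero, we will revisit the knockdown and report no ranking.

Later requirements. Any follow-up beginning near 50 hpf will use direct inhibition of the complex's kinase, since an ineffective late activation cannot establish that the complex is dispensable.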